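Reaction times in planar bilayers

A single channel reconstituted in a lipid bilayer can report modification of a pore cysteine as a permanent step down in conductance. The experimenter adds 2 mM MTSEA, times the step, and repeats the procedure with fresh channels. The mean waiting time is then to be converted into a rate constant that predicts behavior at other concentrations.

Using k = 1/(τC) assumes that the mean wait τ is inversely proportional to concentration C. Millimolar reagent may, however, be nearly saturating, possibly because the protein exposes its cysteine only slowly. A tenth as much reagent might merely double the wait.

Collect waiting times down to 0.1 mM at unchanged pH, and fit τ = a + b/C without forcing a to zero. The intercept a is the limiting mean wait, and b/a is the half-saturating concentration. Predict from this line. How widely saturation occurs is uncertain, so fit each site separately.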